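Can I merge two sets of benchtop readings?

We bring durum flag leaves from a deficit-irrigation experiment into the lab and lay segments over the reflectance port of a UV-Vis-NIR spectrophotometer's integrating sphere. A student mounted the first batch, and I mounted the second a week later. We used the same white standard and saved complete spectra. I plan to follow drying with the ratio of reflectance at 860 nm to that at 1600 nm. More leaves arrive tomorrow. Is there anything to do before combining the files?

Find out which surface each of you put against the port. A sphere gathers light from all reflected directions, but it still illuminates just one surface.

Expect the abaxial, or lower, surface to give a bigger numerator and a smaller denominator. Your ratio will call it wetter, even though the deep water absorptions near 1400 and 1900 nm favour the adaxial surface. Tissue structure or dry matter is the likely reason at 1600 nm. A change in mounting habit could thus exaggerate or conceal a week's drying, and the white standard cannot fix that.

Tomorrow, run segments from every irrigation level both ways round. Plot the paired spectral differences, then test your ratio for surface and surface-by-irrigation effects, with leaf as a random effect. The evidence comes from leaf clips, so confirm the direction on your sphere.

If nobody remembers the earlier mounting, fit PROSPECT to the saved spectra and merge the equivalent water thickness estimates instead. They should show little surface dependence. Verify that with tomorrow's pairs, and compare them with water lost on oven-drying per unit area.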